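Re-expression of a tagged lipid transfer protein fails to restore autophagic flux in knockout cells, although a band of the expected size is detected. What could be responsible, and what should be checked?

The likeliest cause is that the tag interferes with function. Lipid transfer proteins often use their ends for membrane or partner binding, and a band of the right size says nothing about either. Compare untagged protein with versions tagged at each end, using a flexible linker of 10 to 15 residues. If only untagged protein rescues, use it with a separate fluorescent marker, or try an internal tag in a disordered loop.

Next, consider expression. A blot can look convincing when only a minority of cells express the protein, and strong overexpression can mislocalise it or sequester partners. Check the positive fraction and localisation by microscopy, and compare levels with parental cells using an antibody against the protein itself. Stable expression from a weak or inducible promoter, followed by sorting for near-endogenous levels, usually works better than transient transfection.

The construct may also be wrong, since a point mutation, small deletion or different isoform can be invisible on a gel. Sequence the whole plasmid. If the cells still express Cas9 and the guide, make the cDNA guide-resistant with silent changes.

Finally, the knockout clone may have acquired a second defect. Suspect this if verified, untagged protein fails at a sensible level, and try an independent clone or a fresh knockout pool. If a paralogue was also deleted, restoring one protein may give only partial rescue.

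I would send the plasmid for sequencing and image the cells now, then compare parental cells with knockouts carrying empty vector, tagged protein or untagged protein. Starve them for two hours with and without 100 nM bafilomycin A1 and blot for LC3 and p62. Parental cells must show a clear bafilomycin response for the result to be interpretable.

Allow about a week of stable expression before judging, because accumulated p62 takes time to clear. Some knockouts, including ATG2A/B, also accumulate LC3-II, so rescue may lower its basal level. If the blots remain ambiguous, HaloTag-LC3 processing gives a clearer measure.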